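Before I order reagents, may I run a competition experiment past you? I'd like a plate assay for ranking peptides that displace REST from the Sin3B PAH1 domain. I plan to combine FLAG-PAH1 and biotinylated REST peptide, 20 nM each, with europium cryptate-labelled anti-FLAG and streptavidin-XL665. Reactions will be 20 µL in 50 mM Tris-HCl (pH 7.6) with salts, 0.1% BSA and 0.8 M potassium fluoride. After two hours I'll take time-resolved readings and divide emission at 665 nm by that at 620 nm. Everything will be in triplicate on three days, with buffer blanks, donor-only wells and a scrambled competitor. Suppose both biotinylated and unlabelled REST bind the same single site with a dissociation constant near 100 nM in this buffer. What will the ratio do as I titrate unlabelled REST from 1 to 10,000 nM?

The ratio reports how much PAH1 is bound to biotinylated REST, since that complex brings europium within transfer distance of XL665. With both partners at 20 nM and a dissociation constant of 100 nM, mass balance gives about 2.9 nM complex, or 15% occupancy. That is normally ample for time-resolved detection and leaves the assay sensitive to competition. Fluoride protects the cryptate, and any effect of its high concentration on binding is already included in the stated affinity.

One possible complication is direct association of the labelled antibody with streptavidin-XL665, which would produce a signal that REST could not displace. To hide the competition, this signal would have to rival that from the peptide-bridged complex. The antibody is not biotinylated, the reagents have no specific affinity for each other, and BSA suppresses nonspecific sticking. At nanomolar concentrations, freely diffusing molecules are also too far apart for much transfer. Any contribution should therefore be a small, constant floor.

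Multivalency is another consideration, because a bivalent antibody and tetravalent streptavidin could stabilise clusters and make displacement harder. This could move the midpoint somewhat, depending on detection reagent concentrations. However, the individual contacts should exchange readily over two hours, and the highest competitor concentration is a hundred times the dissociation constant. A modest shift would leave both the curve and the ranking of peptides intact.

The ratio should therefore fall sigmoidally against the logarithm of unlabelled REST concentration. It will stay near its maximum from 1 to 10 nM, lose half its specific signal at roughly 150 nM, retain a little over 10% at 1,000 nM, and approach background at 10,000 nM. The midpoint lies slightly above the dissociation constant because the tracer competes and PAH1 binds some of the competitor. The scrambled peptide should give an essentially flat line.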